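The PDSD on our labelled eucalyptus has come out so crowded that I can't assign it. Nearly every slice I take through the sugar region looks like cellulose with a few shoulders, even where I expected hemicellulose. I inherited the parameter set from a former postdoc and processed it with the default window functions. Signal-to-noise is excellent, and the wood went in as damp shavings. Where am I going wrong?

Most likely the mixing time is too long for assignment. If the inherited set was meant for polymer contacts, it may use several hundred milliseconds or more. In uniformly labelled wood, that lets magnetisation spread between hemicellulose and cellulose, so every slice starts to look like the dominant component.

Check that value first. You can also take a slice at the acetyl methyl near 21 ppm. A clear cross peak to interior cellulose C4 at 89 ppm means you're seeing transfer between polymers.

I'd work through the fixes in this order:

- Shorten the mixing. Use 20 to 50 ms for mostly intraresidue peaks, or 5 to 10 ms with DARR for mainly bonded neighbours. Keep the old spectrum for contact analysis later.
- Reprocess what you have. Default windows can merge shoulders, particularly with 50 to 100 Hz of exponential broadening. Try a squared sine bell shifted by 60 to 70°, or a mild Lorentz-to-Gauss window, and zero fill both dimensions. It takes minutes, and you have signal to spare.
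- Check for truncation. Aim for about 15 to 20 ms of direct acquisition and 7 to 10 ms indirect, trading scans for increments. If the 1D CP is also broad without a window, check the magic angle and optimise decoupling at around 80 kHz.

Some crowding will remain, because CP favours rigid cellulose and xylan overlaps it heavily at 72 to 76 ppm. Start from the clearer positions. Xylan is the main hemicellulose in eucalyptus, with C4 and C5 near 82 and 64 ppm in its cellulose-bound form, and C1 and C4 near 102 and 77 ppm in its threefold form.

If short mixing still leaves ambiguities, run a CP refocused INADEQUATE with echo delays of about 2.2 ms. It shows only bonded pairs and has no diagonal, and the xylan C4 and C5 pair stands clear of cellulose at a double-quantum shift of about 146 ppm.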